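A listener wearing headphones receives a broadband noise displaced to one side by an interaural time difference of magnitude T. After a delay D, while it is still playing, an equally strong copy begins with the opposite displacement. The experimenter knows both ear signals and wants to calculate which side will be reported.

The copies arrive D+T apart at the lead-side ear and D−T apart at the other. Two equal components of frequency f separated by τ sum with gain |1+exp(−i2πfτ)| = 2|cos(πfτ)|.

When D = T, the lag-side gain is maximal everywhere, so predict the lag. At longer delays both ears have notches, and level differences alternate with little apparent net pull. Consulting only 500–750 Hz therefore misleads.

Both sums share the same mean delay, making long-term phase neutral. Yet each within-band swell arrives first in the lead and lingers in the lag. Emphasizing rises thus favors the lead throughout the overlap, so predict the lead once levels alternate.

To quantify this, gammatone-filter both ear signals over 0.2–1.5 kHz and divide their Hilbert phase difference by 2πf. Standardize each envelope derivative over the overlap to get z. Histogram the time differences, weighted by the product of both ears' 1/(1+exp(−z)), across bands and about 100 noises, and read the shift.

The weighting is plausible but unproven. For T = 0.25 ms, expect reversal by D = 0.5 ms, and pilot other values.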